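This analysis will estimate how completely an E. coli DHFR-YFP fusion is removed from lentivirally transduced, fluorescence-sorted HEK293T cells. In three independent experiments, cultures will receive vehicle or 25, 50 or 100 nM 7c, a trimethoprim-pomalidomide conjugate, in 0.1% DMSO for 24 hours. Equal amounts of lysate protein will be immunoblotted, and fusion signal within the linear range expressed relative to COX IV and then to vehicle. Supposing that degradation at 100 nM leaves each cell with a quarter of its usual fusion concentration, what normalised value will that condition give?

Your readout is fusion per unit of COX IV, so it will follow the cellular fusion concentration provided that COX IV remains a steady share of cell protein. The first thing I would weigh is whether 7c kills cells or slows their growth. HEK293T cells double roughly once a day, so even complete arrest would only about halve your harvest, and loading equal protein removes that difference. Slower growth could also change how quickly the fusion is diluted, but that is already included in the quarter concentration you have supposed.

To distort the result, treatment would have to change the composition of the cells. COX IV would need to fall by about 30% relative to total protein to turn 0.25 into 0.35. It is a fairly long-lived mitochondrial protein, and such a shift in one day would imply substantial stress. That is unlikely at 100 nM, since trimethoprim inhibits human DHFR only at far higher concentrations, pomalidomide is well tolerated by these cells, and they do not depend on the fusion. The DMSO is matched, and equal loading will let you see any large change in COX IV directly.

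I also considered whether the compound could run short, leaving degradation uneven. As a rough estimate, 2 mL at 100 nM supplies 200 pmol, while a million cells of about 2 pL each, with fusion at 1–10 µM, contain 2–20 pmol. The degrader is in excess and can act repeatedly, so depletion is not a concern. On the detection side, a fourfold drop is modest, and you are measuring within the linear range.

You should get a normalised value of about 0.25 at 100 nM, with vehicle at 1, corresponding to roughly 75% removal of the fusion.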